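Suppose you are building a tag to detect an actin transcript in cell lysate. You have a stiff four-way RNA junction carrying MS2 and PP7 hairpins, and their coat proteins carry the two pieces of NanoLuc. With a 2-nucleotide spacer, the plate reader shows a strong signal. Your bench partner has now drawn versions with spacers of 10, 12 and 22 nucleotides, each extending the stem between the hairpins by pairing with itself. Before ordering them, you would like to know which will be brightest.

Begin by converting added nucleotides into added base pairs. Fold each complete tag and count against the bright one. Our candidates add 8, 10 and 20 nucleotides, and because those make up both strands, we expect 4, 5 and 10 pairs.

Now allow 33 degrees and 0.28 nm for each pair. We get roughly 130, 165 and 330 degrees, with extensions of 1.1, 1.4 and 2.8 nm. Rank by angle first and by distance second. The two shorter candidates approach a half turn, so expect them near background. The longest comes almost all the way around and should win, though it will be dimmer than the original. Had you multiplied nucleotides by 33, you would have credited the 12-nucleotide spacer with a full turn and picked a probable failure.

These angles are approximate, and the explanation comes from light measurements and modeling in just one scaffold family. So build a series covering at least 20 added nucleotides and find the real trough and rebound. Distance alone can only make the light fade. If it comes back, you have evidence for rotation. You would not expect this from an unstructured spacer.

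Next, try both hairpin orders, since order can decide whether you see anything. Do that before touching hairpin stems or protein linkers. Expect little from either, and do not count on a floppy linker to rescue a hairpin facing the wrong way. If you later change the reporter, rescreen neighboring spacers, because a bulkier fusion may want more room.

For the measurement, use low-affinity SmBiT and report fold change over reporter without RNA. Single hairpins and a binding-defective mutant should be dark, and a flexible tag gives you a benchmark. Titrate the RNA and compare equal amounts, because too much spreads the two halves across different molecules. Finally, check any dark design for misfolding before you blame its angle.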